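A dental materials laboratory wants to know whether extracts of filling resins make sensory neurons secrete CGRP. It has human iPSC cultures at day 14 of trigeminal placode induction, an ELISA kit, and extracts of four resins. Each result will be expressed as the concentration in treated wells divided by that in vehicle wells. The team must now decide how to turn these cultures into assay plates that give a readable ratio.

Start with where the signal originates. Concentration is approximately N × p × r / V, where N counts neurons, p is their peptidergic fraction, r is release per peptidergic neuron, and V is medium volume.

Picking placodes seems sensible because it enriches neurons. However, p appears to depend on the neighboring flat cells and falls almost to zero without them. The ratio then compares background with background, making every resin look inert.

It follows that those neighbors must travel with the placodes. Around day 15, gently dissociate everything with Accutase. To preserve N, use Matrigel and 2 µM forskolin, which together limit apoptosis. Plate 200,000 total cells/cm², supplementing with N2, B27 without vitamin A, 20 ng/mL BDNF and 0.2 mM ascorbic acid, and mature to day 55 or later.

Forskolin also raises r, so it must be equal across wells. The underlying evidence is thin and does not cover resins. Before interpreting extracts, check that most neurons stain for CGRP and that 24 hours of inflammatory soup raises release severalfold.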